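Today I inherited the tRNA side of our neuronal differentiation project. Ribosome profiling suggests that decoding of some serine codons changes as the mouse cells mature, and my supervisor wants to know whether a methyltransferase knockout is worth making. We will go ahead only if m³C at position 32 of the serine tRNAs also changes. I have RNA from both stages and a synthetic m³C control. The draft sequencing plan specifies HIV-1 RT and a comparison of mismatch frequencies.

An m³C yields a usable mismatch when the reverse transcriptase both miscopies it and keeps going, and that ability depends on the particular pairing of enzyme and modification. Stalling would cost me informative reads and could blur the difference on which the knockout decision hangs.

I am therefore changing the draft to ProtoScript II, using its own buffer, 1 mM dNTPs and 10 mM DTT for an hour at 42 °C, plus a precautionary 16 hours at 35 °C. HIV-1 RT sounds right because it is inaccurate, as does RT-1306 because it handles m¹A. At m³C, however, the M-MuLV derivative gives a shade more mutation than either and drops off less than HIV-1 RT.

This ordering is provisional across templates and buffers. I will verify performance on the control, ligating the second adapter to cDNA and dividing mutated read-throughs by all reads arriving at the site, including stops.

Then I will compare non-C fractions between stages. A reproducible shift in AlkB-sensitive signal would indicate a relative change in methylation and support making the knockout.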